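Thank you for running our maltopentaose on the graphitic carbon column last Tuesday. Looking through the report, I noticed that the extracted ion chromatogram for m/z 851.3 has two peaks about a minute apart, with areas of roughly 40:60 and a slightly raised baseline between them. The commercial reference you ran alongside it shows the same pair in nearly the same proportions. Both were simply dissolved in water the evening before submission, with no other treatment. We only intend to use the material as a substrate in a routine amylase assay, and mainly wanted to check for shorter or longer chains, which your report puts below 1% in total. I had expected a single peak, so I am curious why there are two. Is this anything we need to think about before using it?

No, your maltopentaose is fine to use as it is. The two peaks are the alpha and beta anomers of the same compound, both seen as the sodium adduct at m/z 851.3. The reducing end switches between these forms in water, settling at roughly 40:60, and graphitic carbon separates them. The raised baseline comes from molecules that switch while passing through the column, and the reference shows the same pair for the same reason.

Any aqueous maltopentaose solution reaches this mixture, and with other chain lengths below 1%, you can go ahead with your amylase assay. If you calculate purity from the chromatogram, just add the two peak areas together.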